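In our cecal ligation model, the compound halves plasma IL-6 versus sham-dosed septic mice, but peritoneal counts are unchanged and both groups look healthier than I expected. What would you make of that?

My best guess is that the compound dampens inflammation without affecting bacterial clearance, in a model that is running mild. Unchanged counts argue against an antibacterial effect at that time point, and with controls looking well, you have little room to show clinical benefit.

Mild disease usually comes from a short ligated segment, a fine needle or punctures that seal over. Antibiotics will soften it further. You may also be looking too early, since signs often peak at 24 to 48 hours. Compare your controls' IL-6, temperature and weight loss with earlier runs and sham-operated mice. IL-6 in the hundreds of pg/mL at six hours suggests a mild insult, whereas severe disease usually gives many thousands. At necropsy, check for a necrotic cecum and whether it has been walled off.

Check the vehicle too. Repeated DMSO/PEG400 dosing can itself lower inflammation and bacterial counts, leaving less disease to treat in both groups, though this is uncertain in cecal ligation.

Next, I'd run a small pilot of vehicle against equal-volume saline within your approved humane endpoints, ligating a measured 50% or 75% of the cecum, puncturing through with a 21-gauge needle and extruding a small droplet. Keep the surgeon, fluids and analgesia constant. If the vehicle softens the disease, try aqueous cyclodextrin and check it the same way. If severity stays erratic, cecal slurry is easier to titrate.

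Then retest with both controls, blinded scoring, blood and spleen counts, and an organ injury marker such as urea. IL-6 varies widely in this model, so confirm the halving on log-transformed values, and spike compound into an IL-6 standard to exclude assay interference.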